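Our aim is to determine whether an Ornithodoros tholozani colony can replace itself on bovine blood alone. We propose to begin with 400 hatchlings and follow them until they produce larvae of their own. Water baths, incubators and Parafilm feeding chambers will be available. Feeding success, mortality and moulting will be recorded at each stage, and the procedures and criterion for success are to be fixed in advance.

The first meal will be given by immersing the larvae in blood overnight. Relying on the chambers could halt the colony at the outset, since experience at the bench is that these larvae feed badly across membranes. Immersion supports repeated generations in stock from one source population, which makes it the best bet without showing it to be the better method.

**Preparation.** Larvae will wait in the dark, at 25°C and 80% relative humidity, until aged 14–32 days. Their meal will be heparinized bovine blood, stored for a week at most and negative for Borrelia by PCR. A few initial tubes will indicate whether 400 larvae are enough.

**Larval meal.** Each 1.5 mL conical tube will receive 100 µL of blood and five larvae, then spend a timed night in a 35°C water bath. Blood removal will be followed by three rinses in phosphate-buffered saline and drying on tissue. Fed larvae will resume holding conditions individually, under lids with two holes backed by breathable tape. Those still unfed will be offered a second meal seven days later.

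**Later meals.** Groups of five nymphs or adults, matched by stage, will have one hour on Parafilm above 1.5 mL of blood at 37°C. The surface facing them will be coated with a 2:1 chloroform and methanol extract of acaricide-free dog hair, freed of all solvent in a fume hood. The hair source will stay fixed as a precaution. Film for first-stage nymphs will be pierced with a 23-gauge needle.

**Analysis.** Larval engorgement, deaths and moults will each be divided by the number exposed, counting each larva once. We expect average larval mortality below 10%, but yield will be measured by moults. Later stages will be summarized likewise. Allowing roughly 8–18 months, we will conclude that the cohort has replaced itself if it produces at least as many hatchlings as it began with.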